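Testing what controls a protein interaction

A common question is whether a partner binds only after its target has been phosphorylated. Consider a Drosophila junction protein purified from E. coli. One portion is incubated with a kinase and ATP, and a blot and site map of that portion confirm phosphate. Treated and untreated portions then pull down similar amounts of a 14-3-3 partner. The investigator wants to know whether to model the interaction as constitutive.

Equal binding argues for independence from phosphate only if the untreated portion lacks it. That has not been measured. Eukaryotic proteins without kinase domains can acquire phosphate on serine, threonine and tyrosine inside E. coli, so both portions might already carry the docking site.

Begin by blotting both portions of the same batch and mapping them together, allowing modification of all three residues. Express each unsaturated blot signal per amount of target and subtract the value for a no-kinase reaction. Only reproducible gains requiring ATP and active enzyme, and sites that appear or increase, belong to the added kinase.

If the starting material is modified, try lambda phosphatase, then repeat both measurements. Removal can be partial, so binding that survives treatment is inconclusive while phosphate remains. Remove or inhibit the phosphatase before rephosphorylating, and compare binding between samples whose phosphorylation demonstrably differs.

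Limited evidence shows that this background is possible, without showing how widespread it is. If the untreated portion proves negative, interpret the pull-down with ordinary controls, remembering that regions without peptide coverage remain unexamined.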